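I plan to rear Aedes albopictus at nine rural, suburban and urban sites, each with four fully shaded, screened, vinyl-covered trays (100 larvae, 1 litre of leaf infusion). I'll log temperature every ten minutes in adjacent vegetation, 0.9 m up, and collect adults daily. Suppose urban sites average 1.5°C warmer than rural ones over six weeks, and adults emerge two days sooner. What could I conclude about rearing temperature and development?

Your larvae experience water temperature, so the first question is whether air loggers represent it. A shallow litre follows the air with a lag of roughly one to three hours, against roughly two weeks of development. That smooths daily peaks but barely shifts the mean. Full shade removes most solar heating, and the covers limit evaporative cooling. To erase your contrast, urban trays would have to sit a further 1.5°C below air temperature than rural trays do, which is unlikely with identical setups.

Food could run short with 100 larvae per litre, but a common infusion would impose much the same limit everywhere. Nor does the effect need a second explanation. With a developmental threshold near 10°C, warming from 24 to 25.5°C shortens development by roughly 10%, or one to two days out of 12 to 20. Daily collection can resolve that in site means.

You could conclude that urban larvae were reared warmer and developed faster, by about the amount expected from temperature. Warming is the likeliest cause, although you didn't manipulate it independently of site. Relate each site's development rate to its temperature between setup and emergence, since most larvae will finish well before six weeks.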